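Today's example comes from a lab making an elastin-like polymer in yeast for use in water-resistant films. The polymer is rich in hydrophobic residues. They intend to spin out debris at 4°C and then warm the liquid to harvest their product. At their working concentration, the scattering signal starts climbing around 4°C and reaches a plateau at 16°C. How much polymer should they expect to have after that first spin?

They should have most of it, and the clock helps decide how much. You might answer "none" because aggregation has begun, but look how far it is from finishing. You might answer "all" if the tube looks clear, but small aggregates escape the eye and keep sedimenting while the rotor runs.

Budget on losing about a fifth in a couple of minutes and a third in half an hour. The evidence behind that guide is narrow, so check your own polymer. Spin aliquots for 2 to 30 minutes, note their final temperatures, and quantify both fractions on a gel, allowing for volume and dilution. Divide pelleted polymer by total polymer. That is your loss. Take the briefest spin that removes the debris, then warm and harvest.

Why not just dissolve everything with urea? Because at 4 M it can lift the transition beyond practical warming, and your harvest depends on that transition. Turn the timer down first. Just don't expect this to rescue a sample that has already aggregated completely.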